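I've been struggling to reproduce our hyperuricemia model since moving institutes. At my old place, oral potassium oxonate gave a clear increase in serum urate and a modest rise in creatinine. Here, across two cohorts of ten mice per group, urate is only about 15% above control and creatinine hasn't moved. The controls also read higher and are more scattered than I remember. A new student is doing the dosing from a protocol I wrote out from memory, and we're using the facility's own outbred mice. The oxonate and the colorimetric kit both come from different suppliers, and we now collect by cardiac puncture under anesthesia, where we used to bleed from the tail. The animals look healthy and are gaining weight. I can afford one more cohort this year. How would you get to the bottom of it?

My best bet is the blood collection, because higher, scattered controls can't be explained by weak oxonate. Anesthesia and terminal hypoxia can raise mouse urate substantially, and it keeps rising while blood stands. Return to tail bleeds, chill immediately and separate plasma within 15 minutes.

Next comes the remembered protocol, especially timing, since urate peaks around one to two hours after dosing and then falls quickly. Get the original from your old lab and watch the student dose. Check the strain, days of dosing and any added purine, since oral oxonate alone may block uricase too incompletely to raise urate. This varies between labs, so test it in your new mice. A usual starting point is 250 to 300 mg/kg potassium oxonate daily for seven days, freshly suspended in 0.5% carboxymethylcellulose and stirred between animals. Confirm that the new bottle is the potassium salt.

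Before using any mice, test the kit on leftover serum with a urate spike and a uricase-treated blank. Poor recovery or high background means changing kits or using HPLC.

Then pilot six mice from your cohort, crossing over full courses of vehicle and oxonate several days apart, with small tail samples at baseline and one and two hours after the last dose. Finish with paired tail and cardiac samples. High cardiac values implicate collection, while no rise in tail samples points to the compound, regimen or mouse stock. In that case, try your old supplier, then add a urate precursor, such as inosine or about 300 mg/kg hypoxanthine.

Commit the remaining mice once urate responds. Don't judge success by creatinine, which often stays flat with oxonate alone, though a week of dosing can injure the kidneys.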